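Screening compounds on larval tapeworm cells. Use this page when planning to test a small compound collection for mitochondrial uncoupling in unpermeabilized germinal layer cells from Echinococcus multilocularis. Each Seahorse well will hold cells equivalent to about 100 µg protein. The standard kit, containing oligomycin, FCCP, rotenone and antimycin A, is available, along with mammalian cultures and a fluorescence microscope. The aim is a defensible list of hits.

The oxygen consumption rate (OCR) combines mitochondrial and other oxygen use, which rotenone plus antimycin A separates only by blocking respiration. In these cells the pair can leave OCR unchanged despite active mitochondria, an unexplained finding documented thinly in one strain.

1. Verify the block, or subtraction may erase real respiration. Follow FCCP-stimulated cells for an hour with vehicle, usual-dose or tenfold inhibitors, including cell-free wells and mammalian controls.
2. If neither cell type responds, renew the stocks and check injection, since the fault may be technical.
3. If tapeworm OCR drops to a plateau that uncoupler cannot raise, subtract it, because that dose and time work.
4. If only mammalian cells respond, omit subtraction. Add 1.5 µM oligomycin, then candidate, 0.5 µM FCCP or matched DMSO. Calculate (after − before) / before, which needs no block but requires starting OCR well above blanks.
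5. Stain with TMRE at the same candidate concentration, because uncoupling also lowers membrane potential. List as hits the compounds that raise OCR and reduce fluorescence relative to DMSO.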